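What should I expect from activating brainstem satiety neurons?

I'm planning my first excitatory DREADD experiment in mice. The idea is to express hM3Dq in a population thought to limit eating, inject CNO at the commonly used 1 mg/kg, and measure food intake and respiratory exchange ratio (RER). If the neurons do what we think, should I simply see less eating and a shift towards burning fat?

Best answer: You may see both, but the mice could also be colder and spending less energy, which your two readouts would miss. That happens near 1 mg/kg with BDNF neurons of the medial solitary tract nucleus in males at 22 °C. With those cells, 0.03 mg/kg reduces eating and RER without detectable overall suppression. Activating brainstem GFRAL neurons with 3 mg/kg also briefly lowers temperature and expenditure.

For your population, treat this as a risk to check, and find your own dose. Try saline against 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneally, tracking expenditure and body temperature, especially in the first few hours. Give littermates lacking the receptor the same injections. If they are similarly suppressed, suspect CNO itself. If only the hM3Dq animals are, that points to your neurons.

Expect some RER fall simply from eating less. Make your claims at a dose that works while temperature and expenditure both stay normal, and if there isn't one, present the suppression alongside the feeding results.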